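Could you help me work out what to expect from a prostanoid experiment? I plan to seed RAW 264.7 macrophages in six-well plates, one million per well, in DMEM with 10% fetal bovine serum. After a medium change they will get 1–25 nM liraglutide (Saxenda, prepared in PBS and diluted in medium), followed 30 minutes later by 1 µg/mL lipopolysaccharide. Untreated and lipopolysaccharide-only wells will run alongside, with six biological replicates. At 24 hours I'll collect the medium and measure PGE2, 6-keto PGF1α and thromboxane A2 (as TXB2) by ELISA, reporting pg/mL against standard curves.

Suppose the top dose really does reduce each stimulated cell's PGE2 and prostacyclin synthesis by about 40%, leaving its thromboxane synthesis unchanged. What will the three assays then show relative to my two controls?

Each ELISA reports what has accumulated since the medium change, which depends on synthesis per cell, the number of cells and anything already in the medium. Prostacyclin and thromboxane A2 hydrolyse quickly, but you are measuring their stable products, and PGE2 persists well enough for a 24-hour collection.

Because the results are per millilitre, cell loss could mimic inhibition. However, liraglutide would have to remove about 40% of the producing cells to account for the effect, which is implausible for this peptide at 25 nM. Saxenda's phenol preservative is diluted to roughly 1 µM at that dose, far below cytotoxic levels. Cell loss would also lower cell-derived TXB2 along with the other two products.

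Background could compress the percentages, since serum can contribute prostanoids, particularly TXB2, and these cells make much less prostacyclin than PGE2. If background were a quarter of the stimulated reading, a 40% reduction in synthesis would appear as 30%. It would have to dominate the signal to hide the effect. That is very unlikely for stimulated PGE2, though some compression is plausible for 6-keto PGF1α, and a sample of cell-free complete medium will let you subtract it.

Expect lipopolysaccharide alone to raise PGE2 strongly above untreated wells, with probably smaller rises in 6-keto PGF1α and TXB2. At 25 nM liraglutide, PGE2 and 6-keto PGF1α should fall to about 60% of the lipopolysaccharide-only values after background subtraction. PGE2 should remain well above untreated, as should 6-keto PGF1α by a narrower margin, provided its induction exceeds about 1.7-fold. TXB2 should stay at about the lipopolysaccharide-only level. Lower doses will probably give smaller reductions in the first two assays, with TXB2 flat throughout.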